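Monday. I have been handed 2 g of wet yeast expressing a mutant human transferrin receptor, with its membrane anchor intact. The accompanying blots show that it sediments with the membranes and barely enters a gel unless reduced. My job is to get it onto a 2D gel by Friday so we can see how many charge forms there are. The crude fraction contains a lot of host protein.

My instinct is to clean it up with Triton X-100, but these look like disulfide-linked aggregates sitting in a bilayer. Triton could turn them into bigger clumps that even reducing focusing buffer cannot dissolve. I would spin out the receptor and wrongly call it insoluble. Any rinse must therefore be detergent-free.

I'll break the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, remove debris at 800 × g for 5 minutes, and pellet membranes at 16,000 × g for 45 minutes in the cold.

The drained pellet goes straight into 1 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is fine within that complete mixture. After an hour's mixing at room temperature, I'll repeat the long spin at 20°C and bring the supernatant to 0.5% ampholytes.

The evidence for this is only qualitative, so I'll boil the leftover pellet in 4% SDS with DTT and blot matching proportions. Recovery is supernatant signal divided by supernatant plus pellet signal. I'll also blot the 2D gel, since dissolved receptor might still focus badly.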